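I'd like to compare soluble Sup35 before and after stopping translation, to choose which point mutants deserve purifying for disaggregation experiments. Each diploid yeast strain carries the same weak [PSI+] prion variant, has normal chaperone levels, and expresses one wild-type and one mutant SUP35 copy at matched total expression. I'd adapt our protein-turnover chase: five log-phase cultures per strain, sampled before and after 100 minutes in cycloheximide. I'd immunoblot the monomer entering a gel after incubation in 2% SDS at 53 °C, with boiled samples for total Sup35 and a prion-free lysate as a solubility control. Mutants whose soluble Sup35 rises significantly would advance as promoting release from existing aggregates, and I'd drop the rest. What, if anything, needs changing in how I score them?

Let's start with what a rise would mean. With translation stopped, extra monomer can't be newly made, and the boiled samples will reveal any loss of total Sup35. Matched expression and a shared prion variant remove two other obvious differences between strains.

But cycloheximide also cuts off the supply to a pool that aggregates are still consuming. In a steadily growing prion culture, capture must exceed release, or division would dilute the aggregates away. So when synthesis stops, I'd initially expect soluble Sup35 to fall. It would rise only if the balance then shifted, perhaps as fragmentation continued or chaperones were freed from nascent proteins. A mutant could therefore double the release rate and still give a flat or falling signal, because the released protein gets recaptured. Your rule would drop it. Conversely, any rise that also occurs in wild type would earn a mutant undeserved credit, and five cultures won't fix either problem.

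Then there's the SDS at 53 °C. It's meant to leave aggregates intact, but mixed aggregates containing mutant protein may be less stable. If they become smaller or more fragile during the chase, they could yield monomer in the tube that was never free in the cell. The prion-free lysate shows that monomer enters the gel, but can't show that mutant aggregates stay out. Such a mutant might still be interesting, though you couldn't yet credit it with release.

Even a clean difference from wild type could reflect slower recapture. That's acceptable for a shortlist, since the purified proteins can separate those mechanisms.

So I'd keep the chase but replace the significant-rise rule. Score each culture's change in soluble fraction against a matched diploid with two wild-type copies, viewing it alongside the starting fraction. Advance mutants with a larger rise or a smaller fall, and treat those already mostly soluble as unresolved. Before purifying, check that the difference persists with room-temperature SDS, and describe the survivors as candidates for increased release or reduced recapture.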